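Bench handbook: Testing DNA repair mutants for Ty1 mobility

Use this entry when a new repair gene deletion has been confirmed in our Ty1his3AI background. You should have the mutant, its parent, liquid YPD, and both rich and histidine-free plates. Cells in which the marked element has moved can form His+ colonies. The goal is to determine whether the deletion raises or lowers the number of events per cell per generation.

1. Find a clearly exponential density for both strains, such as 10⁷ cells/mL, from pilot curves. The usual growth to saturation is unsafe, because early stationary phase can reduce apparent rates by a factor of about six.
2. Raise starters at 30°C to suppress early events, then begin independent 20°C cultures at 5,000 cells/mL.
3. Allow each strain lag + g × doubling time, with g = log2(final viable density / initial viable density). Repair mutants often need longer to complete the same doublings.
4. **Harvest at the measured target and plate on both media immediately.** Outgrowth, even at 30°C, erodes the His+ fraction as cells divide.
5. Scale up the volume when colonies are few, since extra time risks leaving exponential phase.
6. Divide dilution-corrected His+ counts by viable counts. Call fluctuation estimates apparent rates and state phase and doublings, because His+ cells may be less fit.
7. Confirm important differences at another density, and compare the strains' His+ loss per doubling during regrowth. The loss is poorly understood, and unequal loss can resemble altered mobility.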